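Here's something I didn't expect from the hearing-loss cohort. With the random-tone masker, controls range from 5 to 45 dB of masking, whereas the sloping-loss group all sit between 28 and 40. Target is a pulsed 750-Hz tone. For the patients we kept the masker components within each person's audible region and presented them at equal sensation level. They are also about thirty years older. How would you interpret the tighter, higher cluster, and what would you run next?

My best bet is the patients' narrower masker range. Restricting components to the audible region crowds them around 750 Hz. Even in normal ears, confining a few random tones to about three octaves around the target can add roughly 20 dB of masking, far more than the extra nearby energy predicts, probably because the target stops standing out. The best listeners lose most, so scores become higher and tighter.

Equal sensation level also raises the components' SPL in ears with broader filters, which may impose a floor of energetic masking. Your patients fall within the control range, so they may have no extra susceptibility to informational masking. Age could also remove the best performers, while recruitment or an output limit could compress the top.

I would run these in order:

1. Check the tracks for ceiling hits, and plot masked thresholds in dB SPL against quiet thresholds. See whether the cluster survives, and whether a small sample could explain it.
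2. Test your controls with the patients' frequency ranges interleaved with the full range, first at matched sensation level and then at matched SPL. If they bunch at 28 to 40 dB with the narrow ranges, the stimulus is sufficient.
3. In both groups, compare the random masker with several frozen samples, each fixed throughout a track, or with noise having the same spectrum and notch. Masking that persists is mostly energetic, whereas a large release points to uncertainty.
4. If a difference remains, add age-matched listeners with normal audiograms, since age and hearing loss are currently confounded.

For the main study, give everyone the same frequency range and component count, with a wider protected band if the floor proves energetic.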